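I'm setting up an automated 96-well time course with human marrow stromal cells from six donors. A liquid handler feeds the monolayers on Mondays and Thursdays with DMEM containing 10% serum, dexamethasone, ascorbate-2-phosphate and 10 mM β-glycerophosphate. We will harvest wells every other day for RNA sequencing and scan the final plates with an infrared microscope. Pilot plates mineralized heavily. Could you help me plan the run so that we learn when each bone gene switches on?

Change the reservoir medium first. β-Glycerophosphate releases phosphate largely through alkaline phosphatase, so exposure differs among donors, climbs as cells mature and drops at each feed. Because phosphate itself moves osteopontin and osteocalcin, your curves could partly trace the robot's schedule.

1. Blend 0.3 M dibasic and monobasic sodium phosphate, about 4:1, to pH 7.4, and sterile-filter it.
2. Replace β-glycerophosphate with a 1:100 dilution of this stock. That adds 3 mM, for roughly 4 mM overall.
3. Sequence induced wells lacking added phosphate alongside the others.
4. Reserve day-28 wells for chemistry, since infrared scans can overlook nonspecific precipitate. Wash and fix them using Tris-buffered saline, scrape into 1 M HCl, hold for 48 hours at 37 °C, and spin.
5. Read calcium with o-cresolphthalein complexone and phosphate with malachite green. A molar Ca:P far under bone's 1.63 suggests precipitation.

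Experience with this approach differs among laboratories. Before committing to sequencing, assay spent medium from a pilot plate at several feeds to see that phosphate holds steady.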